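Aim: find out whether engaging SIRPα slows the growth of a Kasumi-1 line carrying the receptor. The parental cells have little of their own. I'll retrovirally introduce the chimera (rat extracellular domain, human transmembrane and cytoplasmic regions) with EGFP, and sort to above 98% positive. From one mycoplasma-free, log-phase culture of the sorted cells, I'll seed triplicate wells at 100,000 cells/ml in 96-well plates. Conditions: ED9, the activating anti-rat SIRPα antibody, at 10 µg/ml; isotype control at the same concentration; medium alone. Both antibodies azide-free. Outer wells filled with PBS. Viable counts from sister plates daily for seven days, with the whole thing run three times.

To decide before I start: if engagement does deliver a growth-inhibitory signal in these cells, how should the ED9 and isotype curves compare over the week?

All wells start at the same density from the same sorted culture, so the curves share a starting point. The isotype wells match the ED9 wells for antibody load and Fc binding, leaving engagement of the rat ectodomain as the relevant difference.

Could overexpressing the chimera alter growth by itself? It might, but any such effect is present in all three conditions and cannot open a gap between ED9 and isotype. To hide a gap, it would have to stop growth or saturate the pathway before antibody is added. These cells are already in log phase with the receptor present, and the premise is that engagement delivers a signal, so this doesn't change the prediction.

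Kasumi-1 cells double roughly every two to three days. As a rough estimate, isotype and medium-only wells should rise together to between 500,000 and a million cells/ml by day seven, perhaps slowing as the medium is used. A lower growth rate compounds over time, so there may be little difference in the first day or two, with clearer separation from around midweek. Partial inhibition would give a shallower rise, full arrest a plateau, and substantial death a falling count.

The ED9 curve should lie below the isotype curve, with the gap widening through the week for as long as the controls keep growing.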